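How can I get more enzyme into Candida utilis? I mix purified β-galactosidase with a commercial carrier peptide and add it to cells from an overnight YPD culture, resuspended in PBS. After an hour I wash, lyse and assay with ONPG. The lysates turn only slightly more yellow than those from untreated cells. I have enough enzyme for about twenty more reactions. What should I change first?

Replace the PBS with 10 mM MES, pH 6.0, without added salt. Then dilute your overnight culture in YPD and harvest in early log phase, below an OD600 of 1. With Xfect as the carrier, expect two to three times the activity of the standard PBS procedure. Other peptides need their own check.

You may be tempted to digest the wall, since the enzyme is a roughly 465 kDa tetramer. However, Xfect delivers it about as well into intact cells as into spheroplasts, so you would make your cells fragile for no demonstrated gain.

Resuspend washed cells in MES at about 4 × 10⁷ per mL. Complex 4–5 µg of enzyme with Xfect for 30 minutes at room temperature, incubate with the cells for an hour at 30°C, and wash with PBS.

Some enzyme will cling to the outside, so treat with 1% trypsin in PBS for five minutes at 37°C and wash again before lysis. Calculate OD420/(minutes × assay volume in mL × OD600), and compare against cells given enzyme without peptide.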